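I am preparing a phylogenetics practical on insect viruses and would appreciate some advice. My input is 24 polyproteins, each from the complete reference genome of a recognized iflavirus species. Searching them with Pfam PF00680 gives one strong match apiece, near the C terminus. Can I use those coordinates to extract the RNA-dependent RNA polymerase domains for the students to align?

Yes, you can use them. A PF00680 match needs more scrutiny when it is the evidence that an unknown protein is viral. The profile's source alignment has included reverse transcriptase relatives, so it can pick those up in cellular data. Your sequences all come from recognized iflaviruses, which encode no reverse transcriptase, and you are only locating a domain. Building rival profiles for the two enzymes would settle nothing here.

Extract each region using HMMER's envelope coordinates, align the regions, check that the catalytic motifs line up, and let the students build their tree.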